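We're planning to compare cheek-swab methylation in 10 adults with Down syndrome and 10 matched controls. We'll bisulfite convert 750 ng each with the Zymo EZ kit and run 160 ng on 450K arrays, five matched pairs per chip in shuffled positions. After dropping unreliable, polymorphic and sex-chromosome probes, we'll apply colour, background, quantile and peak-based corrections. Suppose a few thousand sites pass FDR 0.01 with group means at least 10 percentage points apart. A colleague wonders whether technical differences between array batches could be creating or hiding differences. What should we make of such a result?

I'll follow the DNA from the cheek onward. The swab collects epithelial cells and some leukocytes, so the final number already represents a mixture. Bisulfite then converts unmethylated cytosines and fragments much of the DNA. Losses should affect both groups similarly, and 160 ng provides tens of thousands of genome equivalents before allowing for damage. Incomplete conversion would inflate apparent methylation, but it would have to track diagnosis and be severe enough to show in the array's conversion controls to create gaps this large.

Next the DNA is amplified, hybridized, stained and scanned, which is where chips can differ. Each of your two chips carries five cases and their five controls, so a chip-wide shift affects both groups and cancels in the comparison. Shuffling positions protects against gradients along the slide. Residual technical effects are usually a few percentage points, and only the part unevenly shared between groups biases the result. That is very unlikely to reach ten points at thousands of sites. Added noise could hide borderline differences, but including pair or chip in the model will reduce it.

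Finally, intensities become ratios. The extra chromosome 21 raises methylated and unmethylated signals together, so dosage largely cancels. Your corrections address dye, background and probe-type differences, and although quantile normalization could dampen a global shift, it is unlikely to manufacture this pattern.

I would take the result as real, widespread methylation differences associated with Down syndrome in cheek-swab DNA. Your colleague's concern is well covered by the balanced layout, and a principal-component plot labelled by chip and diagnosis should demonstrate that. Keep the pairs together during bisulfite conversion too. Some sites may reflect different cell proportions, which you can estimate from the arrays before attributing them to changes within epithelial cells, and subtler differences will have been missed.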